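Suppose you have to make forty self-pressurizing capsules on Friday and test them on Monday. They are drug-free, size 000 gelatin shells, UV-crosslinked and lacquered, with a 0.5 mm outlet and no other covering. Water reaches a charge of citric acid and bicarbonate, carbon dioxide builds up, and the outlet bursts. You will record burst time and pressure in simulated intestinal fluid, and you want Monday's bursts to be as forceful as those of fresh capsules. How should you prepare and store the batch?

Most of you will want to dry the acid. In these capsules, that slows pressurization, delays the burst and costs more than half the burst pressure.

So dry the air, and leave the citric acid monohydrate as it comes. Assemble the capsules and seal them in foil pouches at 15–19% relative humidity, then keep them at room temperature. Leave out desiccant, which makes gelatin brittle. On Monday they will burst later than fresh ones, at similar pressure. Stability past three days isn't established.

Now, what if the timing has to hold too? Then you do dry the acid, and you must win the pressure back. Give it three nights under vacuum at 55 °C and a week in a desiccator. Each capsule takes 191 mg, with 228 mg of bicarbonate. Replace the lacquer beside the powder with Tecoflex polyurethane, six coats at 2.2% w/w and then three at 7.5%. Cover the body and outlet with three coats of 7% w/w enteric Eudragit L100-55, about 13 mg in all. Assemble and pouch in the same dry air. At testing, allow 30 minutes in simulated gastric fluid before the intestinal fluid. The covering and that wait together double or triple the pressure. Tecoflex adds more, although it does not help by itself. Don't extend the wait, since shells can rupture after about an hour.

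Why should dry acid cost pressure? Probably the wet outlet has longer to weaken, but that is an inference without a direct test behind it. The outlet might instead stretch until it fails under the prolonged load. Notice, too, that the stored undried capsules are slower without being weaker, so delay alone does not predict a loss.

Whichever explanation is right, you would do the same thing at the bench. Our Monday test asks only for force, so we use undried acid and pouch in dry air.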